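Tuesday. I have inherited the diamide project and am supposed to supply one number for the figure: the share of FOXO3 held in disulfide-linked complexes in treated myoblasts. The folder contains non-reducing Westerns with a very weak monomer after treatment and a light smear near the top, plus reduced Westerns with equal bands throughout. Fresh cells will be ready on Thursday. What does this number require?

I need to know where the missing protein migrated, and these scans only show where the antibody bound. Most FOXO3 could still be at monomer size, reversibly modified and invisible. Reducing the lysate would bring that back along with anything in the smear. So reduction has to come after separation, which means a diagonal gel.

On Thursday I'll give the cells 100 mM NEM for five minutes before lysis, mix ladder into treated and control samples, and run duplicate non-reducing lanes slowly. One set gets blotted directly. I'll cut out the others, start with 500 mM DTT for 15 minutes at 65 °C, and lay each across a second gel under reducing buffer. I must titrate until recovery plateaus, or hidden monomer could stay hidden.

After running and blotting, I'll call the diagonal monomer spot D and the summed spots level with it C. Using unsaturated signals, my number is C/(C + D). It will be approximate, since big complexes may barely enter the gel. Until then, the legend gets no percentage.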